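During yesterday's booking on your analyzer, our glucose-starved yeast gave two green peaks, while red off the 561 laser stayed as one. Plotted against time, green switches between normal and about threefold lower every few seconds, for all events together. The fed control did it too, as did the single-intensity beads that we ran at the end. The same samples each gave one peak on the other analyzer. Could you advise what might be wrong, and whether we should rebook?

This points to our analyzer, since beads switched too. The likeliest cause is unstable 488 nm laser output, followed by a faulty green detector or connection. To distinguish them, plot yesterday's bead scatter and another 488-excited channel against time:

- If they jump with green, the laser or its light path needs service.
- If only green jumps, we need to check its detector, cable and voltage supply.

Fluidics is less likely with red steady, though we should check laser timing if you triggered off the 561.

Please rebook on the other analyzer, with controls, until ours gives a stable ten-minute bead trace. Use your results from that instrument and discard yesterday's green data from ours, as time gating is unreliable here. Please also send us the bead file for the engineer.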